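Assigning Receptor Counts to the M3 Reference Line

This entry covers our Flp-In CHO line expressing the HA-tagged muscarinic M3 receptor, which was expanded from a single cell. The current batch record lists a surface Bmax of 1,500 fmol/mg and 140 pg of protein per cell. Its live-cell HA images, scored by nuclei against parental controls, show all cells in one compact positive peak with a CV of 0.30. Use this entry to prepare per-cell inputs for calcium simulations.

Uncloned pools known only to be drug resistant can contain both receptor-negative and very bright cells, even with a shared integration site. This line is a clone and, more decisively, its staining shows a compact positive peak with every nucleus counted. Use the ordinary single narrow distribution.

1. Convert binding to a mean count. Calculate M = 0.602 × Bmax × P, where P is picograms of protein per cell. The current batch gives 0.602 × 1,500 × 140, or about 126,000 receptors. The constant combines Avogadro's number with the unit conversions.

2. Apply that mean to the whole population. Every cell is positive, so the average among expressing cells is the same as the bulk average.

3. Take the width from the batch record, using c = 0.30. Live-cell staining and surface binding describe the same compartment, so the spread from one can be paired with the mean from the other.

4. Calculate the lognormal parameters. Use σ² = ln(1 + c²), which is 0.086, and μ = ln(M) − σ²/2, which is 11.70. A lognormal keeps all counts positive, and subtracting σ²/2 keeps the arithmetic mean at M.

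5. Draw 10,000 values. Most software asks for the standard deviation on the log scale, so enter σ = 0.294. Entering the variance by mistake would make the cells too similar.

6. Check the draw. Expect a mean near 126,000, a median near 121,000 and a 95th percentile near 196,000, with essentially no cells close to zero. A large departure usually indicates a unit error or the wrong logarithm base.

7. Pass the counts to the calcium model, and save the batch number and random seed with them. This lets a colleague regenerate the same population and trace it to the measurements on which it was based.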